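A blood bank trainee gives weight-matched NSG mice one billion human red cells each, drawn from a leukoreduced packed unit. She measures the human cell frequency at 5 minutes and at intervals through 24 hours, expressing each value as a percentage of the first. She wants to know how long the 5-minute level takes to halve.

**1. When would such a curve exceed 100%?**

It tends to do so after unwashed, leukocyte-enriched whole blood, because cells sequestered before the first bleed apparently return.

**2. Should she expect that here?**

She should not. Her unit is leukoreduced packed red cells, which decline without rebound.

**3. How should she get her answer?**

She should normalize as planned and read off the 50% crossing, expecting roughly 4 hours with wide variation. Her question concerns the level present at 5 minutes, so earlier losses require no correction.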